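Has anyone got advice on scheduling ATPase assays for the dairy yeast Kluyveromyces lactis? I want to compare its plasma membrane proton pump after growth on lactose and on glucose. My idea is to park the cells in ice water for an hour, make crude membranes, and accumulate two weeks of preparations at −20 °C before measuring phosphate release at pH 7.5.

A membrane ATPase rate reflects handling after harvest as well as growth conditions. In crude membranes of AD1-8u- baker's yeast, an hour's starvation in ice-cold water plus −20 °C storage leaves the pump Pma1 undetectable at pH 7.5. Skipping both steps avoids that loss. K. lactis may or may not follow suit, but if it does, you would be comparing two backgrounds.

Split one culture between immediate lysis and your ice-water hour. Assay both preparations fresh and after two weeks frozen. In replicate wells, subtract the rate with 40 µM oligomycin plus 400 µM vanadate from the rate with oligomycin alone. Keep your schedule if it matches the fresh, unstarved sample. If activity falls badly, remove the step responsible.

A reader replied: "Why does the water hurt? Would that change what I should do?"

Probably because it lacks glucose, but cold and osmotic stress haven't been excluded. The comparison tests your actual routine, so it works whichever is responsible. Run it before you start stockpiling samples.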